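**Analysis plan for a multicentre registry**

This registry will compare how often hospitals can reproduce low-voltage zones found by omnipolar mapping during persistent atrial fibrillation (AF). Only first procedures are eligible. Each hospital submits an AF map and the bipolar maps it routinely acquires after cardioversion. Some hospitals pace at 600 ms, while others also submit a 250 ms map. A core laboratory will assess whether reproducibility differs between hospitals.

The hospitals pace at different rates, which alone could create an apparent difference in quality. Tissue that loses voltage during rapid activation can look normal at 600 ms, so hospitals using only that interval would appear to produce many false zones.

The primary analysis will therefore require both paced maps, acquired with matching equipment, settings and pacing site, comparable density and 1:1 capture. Readers will link points within 3 mm and define low voltage as under 0.5 mV. They will score each AF zone as fixed (low at 600 ms), functional (low at 250 ms only) or unconfirmed (low at neither). Each hospital's reproduced fraction will be its fixed plus functional zones divided by all its zones assessed at both rates.

Where no fast map exists, zones absent at 600 ms will be listed as indeterminate. Patients who tolerated only intermediate rates will be analysed separately.

We expect most zones absent at 600 ms to prove functional. Because supporting evidence is limited, we will estimate that share at each hospital under several overlap criteria.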